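A yeast respiratory enzyme, complex I, can emerge from two purification columns still accompanied by another enzyme that consumes the same substrate, NADH. A dead mutant then looks active, and enzyme-free blanks reveal nothing.

Similarly, protein pelleted from culture fluid is often counted as non-infectious virus-like particles. Mutants unable to assemble can still score well, probably by shedding protein on membrane fragments. In each assay, an uncounted contributor swells the total.

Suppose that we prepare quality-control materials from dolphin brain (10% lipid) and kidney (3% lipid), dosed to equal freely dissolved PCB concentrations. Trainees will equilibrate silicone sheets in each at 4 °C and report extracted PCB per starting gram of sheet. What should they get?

Their figure also lumps sources together, and so will exceed its target. Absorbed lipid, like the stray enzyme or fragments, adds signal by bringing PCBs along. Correct work could thus fail our check.

Uptake varies twofold or more between organs without following lipid content. Thin evidence puts it near 0.3% in brain and 0.6% in kidney, so expect readings about 7% and 14% high, respectively.

1. Weigh each clean, dry sheet on a microbalance.
2. After exposure, wipe, rinse briefly with water, dry and reweigh it.
3. Calculate its own fractional gain, f.
4. Divide its result by (1 + Kf), where K is the lipid/silicone partition coefficient (23 if unknown). The two materials should then agree.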